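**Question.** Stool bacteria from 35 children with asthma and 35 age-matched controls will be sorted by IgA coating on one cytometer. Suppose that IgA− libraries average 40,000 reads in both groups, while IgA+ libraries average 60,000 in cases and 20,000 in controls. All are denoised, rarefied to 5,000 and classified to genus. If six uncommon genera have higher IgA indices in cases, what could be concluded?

**Model answer.** The groups would differ in how their paired measurements were made, as well as in health. A score sensitive to such a background difference will separate groups even when the property of interest is identical. Thus a falling tone can be judged "rising" simply because it is high-pitched overall.

Here the deeper fraction tends to be IgA+ in cases and IgA− in controls. If denoising removes rare variants from shallow libraries, uncommon genera would score higher in cases without any extra coating. That mechanism and direction are unconfirmed, but altered targeting in asthma cannot yet be claimed.

Rarefying equally does not ensure that the index is free of raw depth imbalance. Record each child's log2(IgA+ reads / IgA− reads) before rarefaction, test its effect within groups, and include it as a covariate for each genus. Report both fits, distrusting differences that disappear. If the groups' ratios scarcely overlap, resequence to comparable depths or declare the comparison confounded.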